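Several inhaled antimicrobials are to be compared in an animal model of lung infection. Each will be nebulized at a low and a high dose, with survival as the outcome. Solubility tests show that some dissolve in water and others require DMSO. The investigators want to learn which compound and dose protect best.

**1. Most people would first put everything in 10% DMSO with one sham. Why can that fail?**

It assumes that the solvent acts equally in all groups. DMSO may instead interact with dose, costing a soluble compound most of its high-dose benefit so that more drug looks worse. A drug-free sham cannot expose this.

**2. Which groups should be run instead?**

Give soluble compounds in sterile water and the rest in the lowest common DMSO percentage that dissolves their highest doses. Include a concurrent infected sham per vehicle. Then add bridging arms, in which soluble compounds are also given in DMSO at both doses. The high-dose bridge matters most.

**3. How do the investigators tell whether the solvent mattered?**

At each dose, they calculate (treated survival − sham survival) in DMSO minus the same difference in water, with a confidence interval, and test a dose-by-vehicle term in a survival model. A difference restricts compound rankings to within each vehicle, while a nonsignificant result in small groups settles little. The concern rests on limited evidence with silver compounds in mice, so each new system needs this check.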